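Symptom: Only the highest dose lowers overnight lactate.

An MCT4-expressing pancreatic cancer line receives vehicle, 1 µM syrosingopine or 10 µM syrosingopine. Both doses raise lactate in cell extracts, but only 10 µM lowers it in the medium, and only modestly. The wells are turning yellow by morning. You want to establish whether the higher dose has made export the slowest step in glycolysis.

Check intracellular pH (pHi) first, using calibrated cSNARF1 at each dose. Either the drug or acidic medium can lower it, and a drop from 7.2 to 7.1 can cost about a fifth of glycolytic flux. Meanwhile, retained lactate can push efflux back toward normal, so raised extract lactate does not demonstrate a bottleneck.

Next, measure permeability (P). Load cells with 30 mM lactate for five minutes and switch rapidly to lactate-free solution, keeping drug in both. Calculate P = β × initial dpHi/dt ÷ ([H⁺]in[lactate]in). Obtain intrinsic buffering capacity, β, by stepwise ammonium removal, and estimate internal lactate as 30 mM × 10^(pHi − loading pH).

Repeat the incubation in strongly buffered medium, sampling across 16 hours, and plot relative slopes after any lag against relative P. A plateau means compensation. Proportional loss at stable pHi supports export limitation. If pHi drops, vary medium pH without drug to see whether the same pHi reproduces the loss.

Verify compensation in your line, since reports conflict and output can stay low in breast cancer and osteosarcoma cells.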